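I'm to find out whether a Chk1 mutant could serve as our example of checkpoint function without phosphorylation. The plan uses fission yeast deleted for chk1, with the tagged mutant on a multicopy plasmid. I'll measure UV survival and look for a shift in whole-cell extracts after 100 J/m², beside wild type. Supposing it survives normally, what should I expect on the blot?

Native Chk1 can't be supplying the survival, since the gene is deleted. What bothers me is that we'd claim an absence from an assay known only to register a full response. Anything real but under its threshold looks like zero. The membrane-tethering complex CORVET seems dead on vesicles made for its less demanding relative HOPS, yet works when given much more of one signalling lipid.

Wild type is my HOPS, although my limit lies in detection. Multicopy expression already lowers the shifted fraction, and the mutation may lower it further. I could well see a single band and wrongly announce that phosphorylation is dispensable, when a little can accompany normal survival.

So no shift means unresolved, even if wild type shifts. I'll immunoprecipitate from 10 mg of extract, with and without UV, and blot for phospho-S345 and the tag. A faint, reproducible induced band disqualifies our example. I'll write "undetectable" only with comparable recovery, a wild-type response, and blank S345A and vector lanes.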